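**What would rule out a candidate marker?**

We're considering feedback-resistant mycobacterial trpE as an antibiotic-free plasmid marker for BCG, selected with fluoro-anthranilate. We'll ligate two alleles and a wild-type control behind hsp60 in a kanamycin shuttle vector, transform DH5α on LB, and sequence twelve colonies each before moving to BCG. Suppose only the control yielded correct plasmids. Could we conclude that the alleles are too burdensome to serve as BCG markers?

**Best answer**

Notice that your candidates must survive in one species before being judged in another, and that they are switched on in both. An enzyme released from feedback draws on its host's metabolites without restraint. How much that matters depends on the host and the gene dose, so the first species can eliminate a construct that the second would tolerate.

Here DH5α is the filter. It recognises hsp60, and can yield wild-type trpE clones but no feedback-resistant ones, even though those same variants can be recovered in BCG. Toxicity from diverted chorismate or surplus anthranilate is the probable explanation, on slender evidence. Growing on LB without the mycobacterial partner subunit doesn't exclude it. Your supposed result would therefore suggest selection in E. coli, and you might discard a usable BCG marker because of it.

Let BCG answer the question. Electroporate the bulk of each variant ligation into it directly, after desalting into water, and plate the whole recovery on 25 µg/mL kanamycin for three weeks. Find inserts by junction PCR, then sequence the promoter and entire gene from amplicons, keeping E. coli out of the verification too. Finally, test confirmed clones in tryptophan-free medium. The variants should be less susceptible to fluoro-anthranilate, while the wild-type construct should behave like empty vector.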